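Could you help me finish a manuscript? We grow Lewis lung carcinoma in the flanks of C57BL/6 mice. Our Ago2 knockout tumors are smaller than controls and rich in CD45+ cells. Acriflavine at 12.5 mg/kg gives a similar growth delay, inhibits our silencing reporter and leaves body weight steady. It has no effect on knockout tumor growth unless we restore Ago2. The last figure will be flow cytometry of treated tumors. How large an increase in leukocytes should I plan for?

Growth curves like yours can arise in two ways. Immune cells may restrain the tumor, or a compound may slow it without their help. Both routes can depend on Ago2 and pass your controls. The drug also reaches leukocytes and their precursors, which your edit never touched, and mice can lose those cells without losing weight.

Plan for a decrease, to about half of vehicle counts, even if deletion raises them severalfold. I would proceed as follows.

1. Write down the drug's other activities. Acriflavine inhibits topoisomerases, so dividing immune cells could suffer.
2. Set up vehicle, drug, wild-type and knockout groups in both immunocompetent and Rag2-deficient mice, which lack T and B cells. This comparison matters most for your mechanistic claim.
3. For each intervention in each host, calculate R = mean tumor volume with intervention / mean control volume. Test the intervention-by-host interaction on log volumes. If R moves toward 1 in deficient mice, the benefit needs adaptive immunity. If it stays similarly low, it does not, although innate cells might contribute. I would expect the knockout to lose its advantage and acriflavine to keep working.
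4. Weigh tumors and count CD45+ cells and subsets per milligram around treatment day five, when size is less of a confounder. Add later harvests.
5. If counts drop, examine blood, spleen and treated knockout tumors. Losses there indicate action beyond Ago2 in the cancer cells.
6. Present acriflavine as a substitute only if it matches deletion in both immune dependence and direction of infiltration. Otherwise, rest the mechanism on your genetics and assess another inhibitor before any checkpoint combination.

My forecast has a narrow basis, in one model and dose, and is less certain at later times. Other groups' findings vary, so your counts must settle it. Leukocyte toxicity is unproven, inhibition of host Ago2 is also possible, and other Ago2 inhibitors may behave differently.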